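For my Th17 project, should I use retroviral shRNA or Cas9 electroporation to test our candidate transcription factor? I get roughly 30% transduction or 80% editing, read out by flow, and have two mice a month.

I'd use Cas9. At 80% editing you can analyse the whole population, whereas shRNA gives partial knockdown that arrives after differentiation has begun.

One mouse should provide roughly three to five million naive CD4s, enough for two or three separate guides, a control cutting an irrelevant locus and a Rorc positive control, at about a million each. Electroporate the ribonucleoproteins, then rest the cells in 5 ng/ml IL-7 for two to three days so existing protein can decay. Polarize for three to four days and stain for IL-17A, RORγt, Foxp3 and ideally your factor. Each mouse is one replicate, so allow two months.

If naive cells survive poorly, activate them before editing, accepting that you may miss early effects. Save shRNA for when complete loss kills the cells or dosage matters.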